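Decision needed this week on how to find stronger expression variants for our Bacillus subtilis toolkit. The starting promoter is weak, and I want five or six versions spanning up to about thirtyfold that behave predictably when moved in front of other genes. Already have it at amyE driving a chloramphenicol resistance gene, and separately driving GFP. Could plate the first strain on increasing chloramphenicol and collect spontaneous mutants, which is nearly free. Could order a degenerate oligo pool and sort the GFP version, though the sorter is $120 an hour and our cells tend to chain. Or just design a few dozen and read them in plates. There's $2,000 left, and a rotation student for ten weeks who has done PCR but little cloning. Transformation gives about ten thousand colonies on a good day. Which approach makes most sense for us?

I'd design about thirty variants and read GFP in plates. That suits a novice, and you only need six. Move the -35 and -10 boxes toward consensus in steps, and vary the spacer, extended -10 and UP element. Keep the transcription start, leader and ribosome binding site fixed, so differences are more likely to transfer.

Encode the changes in primers, allowing roughly $1,200 including sequencing. Measure three verified amyE integrants each, with Pveg as a strong reference, and reserve the last three weeks for testing finalists with a second reporter.

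If the range has gaps, pick a few hundred colonies from a small degenerate library into plates. Sorting only pays for much larger libraries, and chaining blurs it. Skip chloramphenicol selection, which often yields amplifications or host mutations instead of better promoters. Duplications can arise even without flanking repeats, so you'd need to check hits by qPCR of the resistance gene itself as well as by sequencing the promoter.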